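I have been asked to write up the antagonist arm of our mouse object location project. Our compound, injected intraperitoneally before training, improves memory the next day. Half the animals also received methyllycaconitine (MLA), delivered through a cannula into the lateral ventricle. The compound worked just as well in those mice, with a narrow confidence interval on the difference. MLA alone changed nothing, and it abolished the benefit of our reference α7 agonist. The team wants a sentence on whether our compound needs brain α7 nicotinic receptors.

An effect survives an antagonist either because it does not need the receptor or because too few receptors were blocked. The second explanation is a real worry when MLA is injected systemically, since little crosses from blood to brain. Even 10 mg/kg may leave over four fifths of mouse brain α7 free. Reports differ between laboratories, so with that design I would check occupancy by radioligand binding and choose a nearly saturating blocker, such as NS-6740.

Our MLA went into the ventricle, though. It never had to cross the blood-brain barrier, so poor penetration cannot explain this result. The controls also behaved as they should. I have no reason to change blockers or add an occupancy experiment.

I will do the ordinary analysis, confirming cannula placements from the records and reporting the compound-by-antagonist interaction with its confidence interval. My sentence will read: "Intraventricular MLA blocked the reference agonist but did not attenuate the compound's effect, which argues against a requirement for brain α7 receptors."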